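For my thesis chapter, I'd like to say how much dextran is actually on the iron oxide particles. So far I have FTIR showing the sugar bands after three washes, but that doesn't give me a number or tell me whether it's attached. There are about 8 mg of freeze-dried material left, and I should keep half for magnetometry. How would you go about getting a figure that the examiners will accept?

I'd use thermogravimetric analysis on about 3 mg, if your facility confirms that's enough. Hold at 110 °C to dry, then heat in air at 10 °C/min to 700 °C. Report the loss as a percentage of dry mass, ideally corrected against uncoated particles, since surface hydroxyls and magnetite oxidation shift it by a few percent.

Use the remaining milligram for a triplicate phenol-sulfuric acid assay, with your own dextran as the standard and matched iron content. This is also your best alternative without TGA.

Neither proves attachment, so first disperse that milligram, separate the particles and assay both fractions. Little sugar in the supernatant justifies writing "dextran retained after washing." Do the magnetometry first if you can recover the powder, as that could supply a TGA repeat.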